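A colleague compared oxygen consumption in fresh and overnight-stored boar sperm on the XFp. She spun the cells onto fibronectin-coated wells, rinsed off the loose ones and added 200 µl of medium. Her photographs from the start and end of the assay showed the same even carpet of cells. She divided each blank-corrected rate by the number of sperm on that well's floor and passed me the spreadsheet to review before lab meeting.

Her normalization is correct. Whole-well counts mislead when sperm are dispersed through the medium, because the probe then encloses only 2 µl of the 200 µl and measures about one cell in a hundred. In that case, the denominator must be the post-run concentration times the chamber volume.

She rinsed away the swimmers, however, and her photographs show that the rest stayed on the bottom, where the measurement takes place. Scaling her counts down to 1% would inflate the rates about 100-fold. She can present the comparison as she calculated it.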